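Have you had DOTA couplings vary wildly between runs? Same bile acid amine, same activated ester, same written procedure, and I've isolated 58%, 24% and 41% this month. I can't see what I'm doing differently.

I don't run reactions myself, but that spread is a familiar problem with DOTA couplings, and my first suspect is moisture. The activated esters hydrolyse readily, so a bottle opened cold or a slightly wetter solvent changes how much active reagent you add. Your yields don't fall steadily, which points more to conditions on the day than to a bottle simply ageing. Warm the ester in a desiccator, divide it into single-use portions, dry the amine overnight under vacuum and use fresh anhydrous DMF, which also avoids competing dimethylamine.

Next comes loss during isolation. Bile acid conjugates are detergent-like, so they aggregate, stick to filters and partly precipitate with small changes in pH. Dissolve the crude in the same water/acetonitrile mixture at a measured pH each time, centrifuge instead of filtering, and check the pellet and a strong column wash for product. They also barely absorb UV, so collect by mass or ELSD if you can.

The third candidate is marginal base. DOTA brings three acid groups, and the ester and amine may both be salts, so small measuring errors can leave the amine protonated. Use 8 to 10 equivalents of DIPEA, and check that a drop on damp pH paper reads about 9.

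The quickest way to separate these is to compare crude LC-MS traces from the three runs, if you have them. Similar conversion to product puts the problem in the isolation. Leftover amine with no ester suggests hydrolysis, so add another equivalent, while amine and ester surviving together suggest too little base or poor solubility. Also look for the iron complex at 53 Da above the product, which you could be discarding as an impurity. If yours is the nitrophenyl ester of unprotected DOTA, check for conjugate carrying one to three extra nitrophenyl groups (121 Da each) too. Heating the reaction at 70 °C for about 3 hours before workup should turn that into product, but try an aliquot first.

For the next run, don't work up until the amine has gone, and save a measured aliquot of crude to compare with what you recover. If the yields still wander, check the solids by quantitative NMR, since variable salt and water content can distort the weights.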